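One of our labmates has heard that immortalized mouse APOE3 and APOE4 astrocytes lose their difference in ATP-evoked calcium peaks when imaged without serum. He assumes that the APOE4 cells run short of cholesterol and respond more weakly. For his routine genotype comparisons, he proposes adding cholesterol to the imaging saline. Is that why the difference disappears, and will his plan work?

He has the direction backward. APOE4 peaks stay unchanged, while APOE3 peaks rise to meet them within 2-5 minutes, through greater calcium entry and greater release from the endoplasmic reticulum. Serum's lipoprotein fraction is what holds them down, but the active molecule is unknown, so cholesterol is a guess. Complete serum does work, and it lowers APOE3 peaks again within five minutes. He should compare the genotypes with 10% fetal bovine serum in the washes, bath and ATP solution, and test cholesterol in a separate lipid-withdrawal experiment.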